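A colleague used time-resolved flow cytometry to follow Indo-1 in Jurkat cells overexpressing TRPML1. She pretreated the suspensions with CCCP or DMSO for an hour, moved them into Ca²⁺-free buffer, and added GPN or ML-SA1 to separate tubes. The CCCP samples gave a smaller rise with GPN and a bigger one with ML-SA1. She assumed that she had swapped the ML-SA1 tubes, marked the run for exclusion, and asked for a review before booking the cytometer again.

Keep the run, and repeat it with the expectation that the probes will diverge again. The pattern alone is no evidence of swapped tubes. An hour of mitochondrial ROS can leave TRPML1 persistently active, lowering the store that GPN samples. The same sensitization lets ML-SA1 drive a faster efflux, which can lift the peak despite partial depletion. Abundant channel expression does not prevent this, and neither does measuring cells in suspension.

For the repeat, split each suspension into matched aliquots with 1 mM EGTA in the Ca²⁺-free buffer. Use submaximal ML-SA1 and keep the gap between addition and acquisition short and constant. Subtract the resting Indo-1 ratio from each peak, then divide CCCP by DMSO separately for the two stimuli.

If GPN stays under one and ML-SA1 over one, report the result as consistent with sensitization and continuous leak. Cytometry cannot prove that mechanism, since it reads cytosolic Ca²⁺ and GPN may also draw on the ER. Larger basal currents in whole-endolysosome recordings would provide more direct support.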